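Seeing few plant cells glow both red and green, you might decide that very few virus genomes start replicating in each. But the two reporters can contribute unequally, for reasons unknown, and that also makes doubles rare. A calculation that insists on half and half blames the founder number. Declare a share in advance, and its error lands on whatever you solve for.

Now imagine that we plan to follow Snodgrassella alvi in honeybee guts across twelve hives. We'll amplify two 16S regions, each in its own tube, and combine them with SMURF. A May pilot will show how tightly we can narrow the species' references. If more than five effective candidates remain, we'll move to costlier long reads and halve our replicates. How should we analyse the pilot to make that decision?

We have two channels again, with their shares declared beforehand, so any imbalance will land on the unknowns. The regions are our colours, since SMURF expects each reference to contribute equally wherever it amplifies. The unknowns are reference frequencies. Notice that the direction differs: this model can add references that amplify only where reads are in surplus, and read errors recruit more. We might cross our threshold and sacrifice replicates for nothing.

The virologist can estimate the share, whereas our practical course is to take the regions apart. A joint run fits counts, with no guarantee of shrinking the list, and many species are resolved better by one region. So reconstruct each pilot community from the first region, the second and both, with settings held constant. Include every Snodgrassella alvi reference, normalize their frequencies to p, and compare exp(−Σ p ln p). Check the narrowest list against both regions' reads, ideally against an isolate too, and only then apply the threshold of five.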